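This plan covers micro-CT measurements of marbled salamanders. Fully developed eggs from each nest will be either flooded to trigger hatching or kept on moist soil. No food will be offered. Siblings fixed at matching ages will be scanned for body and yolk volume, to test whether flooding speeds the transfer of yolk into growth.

Only the flooded animals can reach anything to swallow, and a gut swollen with debris counts toward scanned body volume. Apparently clean water may provide a gutful within two days.

We will therefore open both groups after scanning and record yolk, foreign matter and feces separately. Yolk transfer claims will cover only ages before ingestion, because digitally subtracting gut contents leaves any tissue built from food. Advantages arising later will be reported with both explanations. The evidence is qualitative and from one frog, so these dissections will check whether it applies here.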